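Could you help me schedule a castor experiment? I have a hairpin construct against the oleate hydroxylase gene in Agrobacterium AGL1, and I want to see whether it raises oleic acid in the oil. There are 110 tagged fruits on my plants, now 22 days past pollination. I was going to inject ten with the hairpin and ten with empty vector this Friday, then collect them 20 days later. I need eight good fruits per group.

Move the injections back to 18 days from now, when the fruits reach day 40. Friday would put silencing ahead of oil filling, but seeds that young nearly always abort before a 20-day harvest. Day 40 catches the fastest oil synthesis, although you should still expect 50–60% to die.

Ten per group is therefore too few. If 40% survive and, as a planning guess, 80% of those express, you need 8 ÷ (0.4 × 0.8) = 25 per group. Support for the exact day is thin, so cut open some spares first and look for distinct, oily endosperm with no drying.

Spin down cultures grown to optical density 0.2 and restore their volume with MS medium plus 30 g/L sucrose and 100 µM acetosyringone. Leaving each fruit attached, enter the endosperm with a 0.33 mm needle, add a second hole to let pressure escape, and inject about 300 µL.

Track losses in both groups until harvest on day 60. Confirm silencing before comparing oleic acid, and remember that oil laid down earlier will soften the difference.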